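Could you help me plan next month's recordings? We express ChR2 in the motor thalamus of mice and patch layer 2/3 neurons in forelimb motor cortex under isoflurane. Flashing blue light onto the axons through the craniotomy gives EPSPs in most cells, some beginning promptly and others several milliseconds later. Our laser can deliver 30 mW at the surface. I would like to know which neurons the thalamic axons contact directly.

Record responses to 2 ms pulses at about 20 mW, then apply 1 mM tetrodotoxin (TTX) alone to the cortical surface. Micromolar slice doses might leave deep neurons firing. Once current injection stops evoking spikes, repeat the pulses. Direct EPSPs persist, while relayed ones vanish.

Leave out the convulsant 4-aminopyridine used in slices, because strongly illuminated terminals in vivo still release transmitter without it.

After roughly 15 cells, choose the pre-drug onset latency that separates the groups, probably near 5 ms. Classify later cells by that cutoff under identical illumination, keeping TTX if the groups overlap substantially.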